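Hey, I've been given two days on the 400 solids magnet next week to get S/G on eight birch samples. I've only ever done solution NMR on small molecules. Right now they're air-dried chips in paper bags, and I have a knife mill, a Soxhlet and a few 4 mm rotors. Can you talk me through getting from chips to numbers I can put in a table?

Mill, extract and dry the wood this week, then run carbon CP/MAS for about four hours per sample. That gives an apparent S/G suitable for comparing your birches.

Remove bark and knots, mill a few grams of each to pass 40 mesh, and Soxhlet about 2 g overnight in acetone, since extractives overlap the lignin signals. Start now, or run several together in labelled filter bags. Air-dry, then dry under vacuum at 40 °C. Pack roughly 50 to 80 mg per rotor in small, evenly tamped portions.

Have the facility manager help with the first spin, tuning, magic angle and power levels. Reference to adamantane's higher-shift peak at 38.48 ppm. Start with 12 kHz spinning, which keeps sidebands clear of your peaks, a 1 ms ramped contact, a 2 s recycle delay and about 7,000 scans. Use SPINAL-64 decoupling at 70 to 80 kHz and keep acquisition near 25 ms, because solution-length acquisitions at that power can damage the probe. Retune for each rotor. Eight samples take about 32 hours, leaving time for setup and two repacked repeats.

Process everything identically, with about 30 to 50 Hz line broadening and the same baseline treatment. In ssNake or DMfit, fit one peak near 153 ppm, mainly carbons 3 and 5 of etherified S, and two near 148.5 and 146.5 ppm for carbons 3 and 4 of G. Set positions, widths and shapes on one representative spectrum, then fit all eight with only the amplitudes free. Each unit contributes two carbons, so divide the 153 area by the sum of the other two.

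I'd avoid subtracting a softwood spectrum to remove G. It can roughly halve S/G, probably because softwood's own 153 ppm shoulder takes real S signal with it. Fitting may not do better everywhere, so check your highest and lowest samples by a second method.

The catch is that non-etherified S also appears at 148 ppm, so even the fitted ratio can understate S/G and shrink differences. CP isn't strictly quantitative either, so ask the manager about multiCP. Label the column "apparent S/G by CP/MAS" and quote the spread of your repeats. For values to compare with the literature, use thioacidolysis (which tends to read higher) or, if you can borrow a ball mill, gel-state HSQC in deuterated DMSO and pyridine (4:1), which is the better check on your fits and would suit your solution background.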